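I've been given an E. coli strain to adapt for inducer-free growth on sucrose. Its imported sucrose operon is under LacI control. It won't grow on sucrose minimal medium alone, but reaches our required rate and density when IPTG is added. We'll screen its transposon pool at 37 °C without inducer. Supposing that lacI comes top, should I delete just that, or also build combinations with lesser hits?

This would be a winner picked from single mutants while the bulk of the pool starves. Such scores can flatter a very slow grower. With a native pathway, the top deletion sometimes needs a modestly enriched partner, probably because a second repressor keeps other steps shut. That would argue for an early double.

It requires, though, that some obstacle remain once the first repressor is out of action. IPTG works by releasing LacI, and that alone gives all the growth we need, with every other regulator intact. There is no second block to remove.

I'll take the simple route and make one clean lacI deletion, leaving the operon's promoter untouched. After verifying it by sequencing, I'll run the usual replicated sucrose growth curves without IPTG, using the induced parent as the benchmark. The lesser hits won't need constructs.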